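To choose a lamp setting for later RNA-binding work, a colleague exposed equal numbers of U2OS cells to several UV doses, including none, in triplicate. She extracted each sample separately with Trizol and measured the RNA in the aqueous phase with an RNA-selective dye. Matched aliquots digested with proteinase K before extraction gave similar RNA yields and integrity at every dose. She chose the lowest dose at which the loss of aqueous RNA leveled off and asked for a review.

Her choice is sound. Separate extraction causes trouble when protein at the interphase is taken as evidence of binding, because crosslinked complexes increase the recovery of uncrosslinked protein. Claims of that kind call for pooling isotope-labeled cells before extraction and confirming an RNase-dependent gel shift. Her readout, however, is RNA in the aqueous phase, and free protein collecting at the interphase contributes nothing to that signal.

She should finish the calculation in the normal way. For each replicate, the fraction of RNA displaced is 1 − (aqueous RNA after UV)/(aqueous RNA without UV). She can plot this against dose, show the individual replicates, and take the lowest dose on the plateau, as she has done. The proteinase K aliquots support her interpretation, since removing protein restores the yield and the RNA shows no dose-dependent degradation.

The separately extracted, unirradiated samples are the right baseline for this purpose. She can adopt the setting without redesigning the experiment.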